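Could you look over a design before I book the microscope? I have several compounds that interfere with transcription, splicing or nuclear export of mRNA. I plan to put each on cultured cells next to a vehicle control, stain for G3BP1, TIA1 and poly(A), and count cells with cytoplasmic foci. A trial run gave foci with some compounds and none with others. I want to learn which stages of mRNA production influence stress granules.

Add a stressed arm to every condition, vehicle included, using 0.25 mM arsenite for the closing 30 minutes. Otherwise a compound that abolishes assembly looks just like an inactive one, since both give empty cytoplasm. Blocking splicing or transcription can suppress granules, so your negatives may be the most interesting compounds.

Sample several pretreatment lengths, recording the fraction of positive cells and granule area, nested by experiment. Shrinkage can precede loss. Back up each effect with an unrelated inhibitor, a knockdown and a second stressor such as thapsigargin.

Describe your apparent positives as "stress-like granules" until characterized, because all three stains also mark other bodies. Canonical arsenite granules concentrate eIF3b, eIF4B and RPS6, dissolve in cycloheximide, are inhibited by ISRIB and accompany eIF2α phosphorylation. Madrasin foci meet none of these criteria. Read the whole pattern, as one failure could indicate a noncanonical granule.

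Where assembly falls, examine cytoplasmic mRNA, ethynyluridine incorporation, stress-induced eIF2α phosphorylation and recovery on washout. Run a dose range too, because generality across cell types is uncertain.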